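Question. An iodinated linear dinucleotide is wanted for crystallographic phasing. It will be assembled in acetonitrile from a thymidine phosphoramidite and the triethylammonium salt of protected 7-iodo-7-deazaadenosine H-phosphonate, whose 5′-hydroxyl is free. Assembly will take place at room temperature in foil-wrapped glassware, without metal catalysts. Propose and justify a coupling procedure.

Model answer. Loss of iodine is the natural concern, but light and metal catalysts are both excluded. More significant is that the starting material makes a standard step look unnecessary. Before deleting any step, one must ask what else it changes, since a later reaction may depend on a side effect such as improved solubility.

The free hydroxyl makes acid detritylation seem pointless, yet this untreated salt scarcely enters acetonitrile. Direct coupling would sacrifice much-needed dimer, even with ethylthiotetrazole or extra pyridinium trifluoroacetate.

The acid and pyridine treatment should be retained, because the treated compound dissolves better, probably as the acid form, and couples without a separate activator. Dissolve the salt in dichloromethane at 12 mL per mmol. Add 10 equivalents of water and a matching solvent volume of 6% dichloroacetic acid in dichloromethane. After 10 minutes, add 18 equivalents of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile, omitting any workup. Verify dissolution, then couple with 1.3 equivalents of amidite at 0.1 M for 10 minutes before oxidizing.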